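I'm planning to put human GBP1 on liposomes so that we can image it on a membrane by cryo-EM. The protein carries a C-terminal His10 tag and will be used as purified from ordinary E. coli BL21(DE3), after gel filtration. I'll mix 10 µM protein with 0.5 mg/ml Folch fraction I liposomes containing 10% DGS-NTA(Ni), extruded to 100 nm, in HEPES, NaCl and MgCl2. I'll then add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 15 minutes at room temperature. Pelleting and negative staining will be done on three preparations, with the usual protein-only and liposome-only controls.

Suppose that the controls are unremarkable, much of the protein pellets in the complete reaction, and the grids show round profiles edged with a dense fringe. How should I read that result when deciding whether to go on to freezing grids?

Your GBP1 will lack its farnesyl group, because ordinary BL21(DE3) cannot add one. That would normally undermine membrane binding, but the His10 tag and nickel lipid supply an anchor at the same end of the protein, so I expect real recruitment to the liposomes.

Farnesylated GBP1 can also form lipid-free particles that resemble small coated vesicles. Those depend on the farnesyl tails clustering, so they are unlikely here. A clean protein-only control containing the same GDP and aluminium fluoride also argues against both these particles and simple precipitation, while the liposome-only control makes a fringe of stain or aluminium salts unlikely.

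Is there any reason to doubt that Folch liposomes will carry this protein? With farnesylated GBP1 that would be a fair worry, because its tails could either enter the bilayer or cluster with one another, and the lipid mixture might tip the balance. Results on that differ between laboratories, so you would need to check binding to your own batch. Your protein, however, is held by its tag, and you have supplied the binding sites yourself. Roughly 650 µM total lipid gives about 30 µM nickel lipid facing outward, enough to capture much of your 10 µM protein. A heavy pellet and a dense fringe around the vesicles are just what that should produce.

The tag can bind nickel whether GBP1 is open or closed, so the result leaves its conformation undecided, but cryo-EM will show that better than stain can. Your aim is to image GBP1 on a membrane, and both observations indicate that you have that specimen. I would read the profiles as liposomes coated with tethered GBP1 and go ahead and freeze grids.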